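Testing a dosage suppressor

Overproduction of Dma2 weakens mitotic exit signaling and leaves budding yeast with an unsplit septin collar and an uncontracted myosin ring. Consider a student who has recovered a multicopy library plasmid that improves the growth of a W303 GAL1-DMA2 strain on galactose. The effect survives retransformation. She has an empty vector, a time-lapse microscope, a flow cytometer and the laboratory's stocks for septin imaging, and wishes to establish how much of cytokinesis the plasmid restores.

Her most important decision concerns BUD4. W303 has a frameshift in this gene, and imaging stocks are often repaired because the full protein stabilizes split septin rings. Repair can alter suppression itself. TEM1-Q79L, for instance, allows Dma2-overproducing cells to clear septins and proliferate with either allele, but to divide normally by cytometry only with the frameshift. Working solely in repaired cells may therefore undersell a suppressor, while joining their movies to DNA profiles from unrepaired cells may credit them with divisions they never completed.

Eight strains are required. Cells with and without GAL1-DMA2 receive either vector or plasmid, and this set is made once with repaired BUD4 and once with the native allele. All carry the same markers, such as Shs1-mCherry and Myo1-GFP. A deletion cannot represent the native allele, because it permits septin clearance without any suppressor.

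Every strain is tested by spot dilution and cytometry, with plasmid selection maintained. Galactose is added 30 minutes before release from G1, and sampling extends into the second cycle. Reappearance of 1C cells marks division, whereas accumulation at 4C marks replication without separation. Uninduced cultures reveal any harm done by the repair alone.

The four repaired strains, and at minimum the two unrepaired GAL1-DMA2 strains, are filmed about every two minutes. This resolves the usual four to five minutes between splitting and constriction. Collars are classed as split, cleared or persistent, since rescue often occurs without a double ring. Constriction receives its own score, and rebudding separates cytokinesis failure from mitotic arrest.

Each background is interpreted on its own, once its vector control is shown to have the defect. Constriction without recovery of 1C points to a later fault in septation or separation, and colonies demonstrate only eventual proliferation. The final report compares the alleles step by step.

The Bud4 effect is unexplained and is not universal: Cdc14 tethered to spindle pole bodies restores division even in repaired cells. Each new suppressor needs its own test, and the answer should not be assumed to hold outside W303.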